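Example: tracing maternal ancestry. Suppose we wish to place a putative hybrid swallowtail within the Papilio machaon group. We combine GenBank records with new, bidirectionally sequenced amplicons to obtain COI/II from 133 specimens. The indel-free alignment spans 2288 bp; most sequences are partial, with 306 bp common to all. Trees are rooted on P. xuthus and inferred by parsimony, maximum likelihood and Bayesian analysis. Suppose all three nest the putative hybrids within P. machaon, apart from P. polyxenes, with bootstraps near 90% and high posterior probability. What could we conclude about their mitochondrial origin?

Let's ask what this method needs from its material. Mitochondrial tracing was developed on animals whose mitochondria pass through the mother essentially without recombination, so that every stretch shares one history. Swallowtails fit that description, and our partial sequences therefore sample the same genealogy.

Could the missing blocks still distort it? They would matter if hybrids and reference species shared too few informative sites, or if clades simply tracked sequence coverage. Here every specimen shares 306 bp, and many pairs will share more. At a rough divergence of 3% between these species, the common stretch alone offers about nine differences. Gaps may blur relationships among near-identical haplotypes, but are unlikely to move the hybrids into the wrong species with bootstraps near 90%.

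We might also have amplified a nuclear copy of the genes. However, that copy would have to displace the far more abundant mitochondrial template across the hybrids, and the indel-free alignment gives no hint of pseudogenes.

We can conclude that the putative hybrids carry P. machaon-type mitochondria, so their maternal line most likely traces to P. machaon rather than P. polyxenes. Whether they are hybrids, and how long ago any cross occurred, requires nuclear evidence.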